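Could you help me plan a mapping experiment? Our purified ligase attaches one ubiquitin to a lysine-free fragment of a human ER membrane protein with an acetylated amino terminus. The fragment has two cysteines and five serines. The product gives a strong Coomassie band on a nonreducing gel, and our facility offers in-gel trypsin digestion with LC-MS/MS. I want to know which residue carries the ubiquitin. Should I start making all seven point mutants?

Try the band first, and include cysteine in the search. Thioesters are fragile, but identification needs only some peptide to survive. Abundant cysteine and serine conjugates can both remain identifiable after boiling and in-gel digestion.

Evidence for this is narrow, so run standards alongside. Incubate an E2 and its active-site cysteine-to-serine mutant separately with E1, ubiquitin and magnesium ATP for 30 minutes at 37 °C and pH 7.5. Prepare controls without ATP.

Leave out DTT, which cleaves thioesters, and iodoacetamide, whose double adduct mimics the diglycine that ubiquitin leaves behind. Digest all bands overnight with trypsin in 50 mM ammonium bicarbonate, then extract with 50% acetonitrile and 5% formic acid. Search for +114.0429 Da on lysine, cysteine, serine and threonine. Require an accurate precursor, fragments that exclude neighbouring residues, and absence without ATP.

If the standards fail, fix the preparation. If only your fragment fails, heat or alkaline digestion may still be responsible. Denature in SDS at room temperature and consider Arg-C Ultra plus Lys-C for 3 hours at pH 5 and 37 °C, checking its unproven diglycine recovery on the standards.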